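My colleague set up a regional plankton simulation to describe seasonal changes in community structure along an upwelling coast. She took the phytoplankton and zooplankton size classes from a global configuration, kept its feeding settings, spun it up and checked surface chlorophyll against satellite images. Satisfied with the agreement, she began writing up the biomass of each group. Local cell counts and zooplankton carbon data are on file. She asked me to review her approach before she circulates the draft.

A modeled chlorophyll map is the sum of contributions from every phytoplankton type, each set by its growth and losses. Nutrients and grazing can produce a believable total while allocating it to the wrong groups. One route to this is a low-prey refuge applied equally to every grazer. It appears to give too much shelter to the smallest cells, which are also best at acquiring nutrients. Cyanobacteria can then lead and diatoms trail, despite strong upwelling. Her satellite comparison would not reveal this.

My main request is that she check for such a shared setting and, before any other tuning, replace it with a threshold scaled to grazer volume. That keeps small prey under pressure and gives large prey room to bloom. Simply choosing another shared value is unlikely to recover diatoms.

1. Compute each grazer's available food, F, as the size-preference-weighted sum over all prey.
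2. Give it the threshold T = a·V^0.27, initially with a = 0.012. V is grazer volume in µm³, and T is in mmol C/m³.
3. Subtract the threshold from that total, so that X = max(F − T, 0).
4. Evaluate specific ingestion as gmax·X/(X + k)·(1 − exp(−ΛX)) and allocate it across the prey. The maximum rate is gmax, the half-saturation constant is k, and Λ equals 1 m³/mmol C.
5. Make two companion runs that differ only in the threshold, one with a = 0.025 to favor larger plankton and one with a shared value as a control.

She should select among them using the data on file, looking at each group's biomass from the coast outward, the seasonal sequence and the zooplankton-to-phytoplankton carbon ratio. If 0.025 fits best, she should mention that the limited feeding measurements lean toward 0.012.

The draft should also acknowledge that this scaling has a narrow modeling basis and awaits experimental confirmation. It has not been weighed against prey switching or alternative zooplankton mortality terms. She should report which size classes survive, since grazer richness may fall and the largest diatoms may still disappear.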